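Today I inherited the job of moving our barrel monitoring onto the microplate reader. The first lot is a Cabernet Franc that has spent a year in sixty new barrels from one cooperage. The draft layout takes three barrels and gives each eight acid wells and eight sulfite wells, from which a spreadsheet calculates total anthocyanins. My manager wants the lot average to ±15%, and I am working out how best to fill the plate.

The reader changes throughput, but the spreadsheet still subtracts resistant color from total pigment. If half the pigment is now polymeric, little will remain, and the between-barrel coefficient of variation (CV) could be 30–50%. Three barrels would suit total phenols, which vary about a tenth as much.

Will eight wells rescue it? With m replicates, observed CV² = barrel CV² + assay CV²/m. Wells shrink only the last term, and I expect the barrel term to dominate. At an observed 37%, my 95% margin would be 4.30 × 37/√3, or about ±92%. Getting t × CV/√n down to 15% means roughly 26 barrels.

So my first plate will be a pilot, with perhaps ten barrels kept separate and each tested by both bleaching and the pH-differential assay. Like HPLC, that assay can come in at 10% or less in other wines. The evidence is modest and the cause unsettled, so I need to see it in ours. If it holds, about five barrels will serve. If not, I will trade replicate wells for more barrels and quote the resulting interval.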